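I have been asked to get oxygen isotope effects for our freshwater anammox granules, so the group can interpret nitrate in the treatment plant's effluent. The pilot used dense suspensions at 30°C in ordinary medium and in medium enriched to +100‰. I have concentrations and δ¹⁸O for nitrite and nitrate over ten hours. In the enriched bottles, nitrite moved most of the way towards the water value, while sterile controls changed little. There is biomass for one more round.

I should run graded waters and fit every bottle separately before pooling anything. These granules swap oxygen between nitrite and water quickly. If my model misses part of that exchange, the label will magnify the error and the isotope effects will absorb it, even with good fits. True effects cannot depend on the water, but a joint fit to my two extremes would blend any such bias into the answer.

First, I will set up unlabelled, +25, +55 and +110‰ waters in triplicate, dividing each granule batch among all four.

Next come the isotope mass balances. Exchange changes nitrite at k(δwater + εeq − δnitrite), with εeq fixed near 12‰ and k equal to my sterile rate plus a fitted biological rate. New nitrate is approximately ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater and εwater describes incorporation of water oxygen.

Then comes the deciding check: I will plot each parameter against water δ¹⁸O and pool only if nothing trends. That includes E. I am tempted to trust it because it is better constrained than its parts, but it can drift too.

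If anything trends, I will refit with k fixed at a series of common values. Whatever drift survives gets reported as model uncertainty. For the effluent, I will favour the near-natural estimates and test sensitivity over the full range. The heavy bottles will mainly constrain exchange, whose rate needs reassessing at the plant's biomass density.

Finally, I will compare posteriors with priors, having allowed either sign throughout. An effect forced to be negative cannot prove inverse fractionation, and εwater may simply return my prior.

The evidence for this drift is thin and its cause unconfirmed, so my own plots must show whether it happens in granules. Even my unlabelled estimates could be biased.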